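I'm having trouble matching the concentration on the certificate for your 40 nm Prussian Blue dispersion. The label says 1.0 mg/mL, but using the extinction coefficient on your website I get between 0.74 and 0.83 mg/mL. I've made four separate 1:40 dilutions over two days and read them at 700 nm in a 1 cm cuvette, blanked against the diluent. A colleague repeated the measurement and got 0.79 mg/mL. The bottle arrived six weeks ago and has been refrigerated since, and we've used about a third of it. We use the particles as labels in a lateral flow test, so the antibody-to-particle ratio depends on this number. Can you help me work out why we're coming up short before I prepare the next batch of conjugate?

Your colleague's agreement makes a pipetting slip unlikely. What are you diluting into? A neutral or basic buffer such as PBS can shift and lower the band within seconds without destroying particles, possibly by enough to explain your gap. The other suspect is settling during refrigeration. Warm the bottle to room temperature, vortex, bath sonicate for five minutes and immediately read fresh dilutions in deionised water and your usual diluent. If both rise, it was settling. If only water does, suspect pH or aggregation in your diluent, and use the water value.

If both stay near 0.79, the certificate may use dry mass or iron content, which needn't match a general extinction coefficient. Send us the lot number and a 400 to 900 nm spectrum so we can check that, and whether the bottle has deteriorated.

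For the next conjugate, match the particle absorbance of your last successful batch in the same diluent, or run a small antibody titration. Withdrawals from a settled bottle could have changed what remains, so dose by absorbance.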